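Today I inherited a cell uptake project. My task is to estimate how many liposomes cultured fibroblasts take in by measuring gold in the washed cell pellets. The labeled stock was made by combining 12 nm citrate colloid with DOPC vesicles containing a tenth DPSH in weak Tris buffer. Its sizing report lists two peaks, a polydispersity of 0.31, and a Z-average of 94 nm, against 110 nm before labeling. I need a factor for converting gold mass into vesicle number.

Any conversion assumes that the gold travels with the vesicles, and this report suggests it does not. That makes sense, since DPSH's phosphate leaves the bilayer negative and citrate particles cannot approach its thiols. I could end up measuring uptake of loose gold.

So I will check the bare vesicles' zeta potential and reverse it before relabeling. DOTAP would alter cell uptake, which makes temporary acidification my choice.

I will bring liposomes at 9 mg/mL to a positive reading with 1 M HCl, perhaps around pH 2. The colloid gets no acid beforehand, or it will aggregate. Into 220 µL of it, at roughly 1 mM gold atoms, I will stir two 50 µL portions of vesicles three minutes apart. After two hours of stirring come overnight dialysis in cold Tris and a pH check.

The ratio may need tuning. Against both unmixed stocks, I want one population, polydispersity no higher than about 0.2, and a Z-average some 15–45 nm above bare vesicles. Only then will I calibrate gold per vesicle and test stability in culture medium.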